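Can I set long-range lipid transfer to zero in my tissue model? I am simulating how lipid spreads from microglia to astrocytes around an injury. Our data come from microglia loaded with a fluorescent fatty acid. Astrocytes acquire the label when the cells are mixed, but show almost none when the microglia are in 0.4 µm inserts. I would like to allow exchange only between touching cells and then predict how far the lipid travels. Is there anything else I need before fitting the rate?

**Best answer:** Setting that term to zero could make your model underpredict the spread and credit touching cells with lipid that actually travels through the medium. Your insert measures only transfer by carriers that cross its pores. Large microvesicles and released lipid droplets may be excluded, although they need no cell contact.

Before fitting, measure transfer with the membrane out of the way.

First, let labeled, washed microglia condition dye-free medium for roughly 24 hours. Remove cells with a five-minute spin at 300 × g, keep any lipid that floats, and confirm under the microscope that the donors are gone. The essential precaution is to skip sterile filtering, faster spins and freezing, any of which could recreate the blind spot.

Next, add about 500 µL per well to astrocytes in a 24-well plate. Run 0.4 µm inserts beside them at an equivalent donor-to-recipient ratio. Give a third set of wells the same batch of medium after passing it through a 0.4 µm filter. Take images at 6 and 24 hours, and later if the signal is still developing.

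Then compute 1 − (filtered signal / unfiltered signal) from background-corrected intensities. This estimates how much transfer filtration removes, without the dose and timing differences between inserts and collected medium. Use the final donor wash to check for residual dye and confocal stacks to verify internalization. Filter some albumin-bound probe as well, since adsorption can resemble size exclusion.

If both formats label the astrocytes, keep a contact-free term, with at least some small carriers. If only unfiltered medium does, keep the term and consider large carriers. If neither does while a parallel mixed culture works, your contact-only model becomes defensible.

Do not derive a diffusion coefficient from this comparison. The evidence that size explains such disagreements is slim, so isolate and image the particles first. Their range in tissue also needs its own measurement.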